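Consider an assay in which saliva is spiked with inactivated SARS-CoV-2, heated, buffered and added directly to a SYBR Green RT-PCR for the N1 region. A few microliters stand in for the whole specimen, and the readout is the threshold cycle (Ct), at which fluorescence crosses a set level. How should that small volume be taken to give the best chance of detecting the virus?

The standard reasoning says to mix first so that the aliquot represents the tube, but it assumes that Ct depends only on how much target is transferred. Ct also depends on how well that target is copied and detected.

Without extraction, the tube contains sediment as well as viral RNA. Mixing just before transfer puts both into the tip. Some salivas barely respond, while others give later Ct values or turn negative, most likely because the particles inhibit the reaction. Left alone, the particles sink, and detectable target remains in the liquid above.

The procedure follows from this. Finish mixing when adding buffer, allow at least five minutes of settling, and pipette supernatant alone.

Laboratories see different results, so test the argument locally. Divide each of several processed, spiked salivas into freshly mixed and settled portions, and run replicates together. Repeatably later or lost signals with mixing, even in a subset, show the effect.

Settling still leaves roughly a tenth of spiked salivas undetected, for unknown reasons. Sample from the top, and never exclude infection on a negative alone.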